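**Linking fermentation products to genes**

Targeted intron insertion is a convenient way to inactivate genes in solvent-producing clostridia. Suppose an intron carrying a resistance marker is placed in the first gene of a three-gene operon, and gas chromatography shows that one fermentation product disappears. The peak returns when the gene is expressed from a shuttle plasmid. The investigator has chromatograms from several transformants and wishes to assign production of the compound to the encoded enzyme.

A chromatogram reports the activity of the whole cell. Like a transposon, a targeted insertion can silence subsequent genes while leaving sequence with which the shuttle plasmid can recombine. A crossover may thus restart the entire operon. This explanation has only indirect support, and how often it applies is unknown. Matching transformants cannot dismiss it, since all may be affected, and an empty shuttle vector lacks the necessary homology.

The essential precaution is to keep the cells from each fermentation analyzed. Assay the second and third gene products by immunoblot, or their transcripts by RT-qPCR, in parent, mutant, vector control and complemented strains. In the last group, also seek plasmid integration by Southern blot and intron loss by PCR from outside the cloned segment.

A peak that returns while the later genes remain silent shows that the supplied gene suffices for rescue. When their expression also returns, the assignment extends only to the operon. An unmarked in-frame deletion, complemented from a distant site with minimal homology and rechecked for expression, can then identify the gene.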